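A chemist screening crude products against proteins would naturally assume that destroying leftover reagent with hydroxylamine can only help. Yet it travels into the mass spectrometry assay and wipes out some proteins' signals, possibly by destabilising them, while sparing close relatives. More generally, anything entering a measurement with the sample may silence it.

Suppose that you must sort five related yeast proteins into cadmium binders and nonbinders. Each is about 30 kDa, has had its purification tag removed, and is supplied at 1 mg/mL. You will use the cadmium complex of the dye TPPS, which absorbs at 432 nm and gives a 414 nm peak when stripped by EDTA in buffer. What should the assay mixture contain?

Ask what enters the real test that the buffer demonstration lacks.

| Part | Mass spectrometry | Dye assay |
|---|---|---|
| Wanted signal | Protein mass peak | Free dye at 414 nm |
| Interferent | Hydroxylamine | The test protein |
| Effect | Signal disappears | Protein-bound dye shifts toward 432 nm |
| Cost | An unreadable screen | A binder classed as a nonbinder |

The mechanisms differ, and so do the remedies, because the chemist can omit hydroxylamine while you must keep your protein. Suspect masking in all five, and don't let one vouch for its relatives.

Remember that proteins can hide released TPPS by binding it, and that 0.1% SDS suppresses this. Use 50 mM HEPES at pH 8.0, 2 µM TPPS and 6 µM cadmium sulfate, followed by the SDS once the complex has formed, and about 0.05 mg/mL protein. For each protein, also scan cadmium-free dye with and without SDS, and interpret the assay only if the detergent keeps that peak at 414 nm.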